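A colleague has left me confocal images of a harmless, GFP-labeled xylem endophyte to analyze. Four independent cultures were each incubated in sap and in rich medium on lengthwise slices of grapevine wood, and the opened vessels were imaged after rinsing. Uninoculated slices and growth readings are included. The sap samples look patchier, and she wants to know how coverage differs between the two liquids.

Sparse biofilm in sap can mislead when bacteria are offered bare glass or plastic, which lacks the cellulose-rich wall they normally attach to. These cells were on actual vessel walls, so a coating that imitates those walls is unnecessary.

I'll analyze the images as they are. I will set the fluorescence threshold from uninoculated slices, divide covered area by vessel area, average fields within each culture, and compare the four pairs. If sap gives lower coverage, I'll report that as a real difference under these conditions, alongside the growth readings.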